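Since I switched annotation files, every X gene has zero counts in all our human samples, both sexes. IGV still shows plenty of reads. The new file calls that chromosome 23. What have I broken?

Only the name matching is broken. Your BAMs call the chromosome X or chrX, so the counter finds no reads on 23, which is PLINK's code for X. You don't need to realign.

- Get the exact name with `samtools idxstats sample.bam`.
- Rename it in a copy of the annotation, substituting chrX if needed: `awk 'BEGIN{FS=OFS="\t"} $1=="23"{$1="X"} 1' new.gtf > fixed.gtf`
- Check for 24, 25 and 26 too, which in PLINK mean Y, the pseudoautosomal region and mitochondria. Confirm from their genes before renaming.
- Make sure the new annotation matches your BAMs' genome build, and download a matching one if it doesn't.

Recount and redo the normalisation. PGK1 should be back in everyone, and XIST in the females.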